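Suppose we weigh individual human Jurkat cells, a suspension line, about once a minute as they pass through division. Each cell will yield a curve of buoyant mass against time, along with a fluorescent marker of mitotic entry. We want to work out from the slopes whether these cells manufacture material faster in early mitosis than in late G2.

The interval of interest is exactly when mitotic cells swell. Buoyant mass sums over all constituents:

B = Σ mᵢ(1 − ρ_medium/ρᵢ),

where mᵢ is a constituent's mass and ρᵢ its effective density. Differentiating gives

dB/dt = macromolecule term + small-solute and water term.

One slope cannot determine two terms. A higher translation signal does not show that the second stayed constant, so we must perturb swelling while watching translation. In ATCC L1210 cells, the swelling inhibitor EIPA removes the early mitotic rise although translation stays elevated. Jurkat needs its own test.

First compare untreated peak rates in early mitosis and late G2, since averaging through metaphase can hide a rise. No rise means no excess to explain. Otherwise, repeat with 10 µM EIPA, present from 1–4 hours before mitosis onward. Verify suppressed swelling by volume and preserved G2 growth. Measure prophase translation relative to G2 in both conditions, and report it separately.

If the rise survives, biosynthesis becomes more plausible. If rise and translation both fall, leave the cause unresolved. If only the rise disappears, call it EIPA-sensitive and probably swelling-related.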